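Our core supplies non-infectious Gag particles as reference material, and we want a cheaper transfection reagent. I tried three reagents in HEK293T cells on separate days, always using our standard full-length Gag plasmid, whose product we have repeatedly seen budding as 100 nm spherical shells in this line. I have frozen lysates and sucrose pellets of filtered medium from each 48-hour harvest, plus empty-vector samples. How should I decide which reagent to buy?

Rank the reagents by quantitative westerns of the samples you already have. Extra imaging becomes necessary when a band is used to argue that an altered Gag can assemble, since a defective protein may sediment abundantly without making particles. You are using one intact construct already seen to form shells in these cells, so this is an ordinary yield comparison.

1. Load equal fractions of every pellet, and likewise of every lysate. Include the empty-vector samples to identify background bands.
2. Probe everything with one Gag antibody, and use a dilution series to confirm that the signals are in the linear range.
3. Compare pellet signal per dish within each day's transfections. This matters most, because you want the amount recovered.
4. Choose one reagent as the reference and calculate 100 × (test pellet/lysate) / (reference pellet/lysate). A low yield with a value near 100 points to lower expression with normal release.
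5. Divide the cost per dish by the relative yield per dish.

Buy the reagent that consistently gives the lowest cost for the amount you need.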